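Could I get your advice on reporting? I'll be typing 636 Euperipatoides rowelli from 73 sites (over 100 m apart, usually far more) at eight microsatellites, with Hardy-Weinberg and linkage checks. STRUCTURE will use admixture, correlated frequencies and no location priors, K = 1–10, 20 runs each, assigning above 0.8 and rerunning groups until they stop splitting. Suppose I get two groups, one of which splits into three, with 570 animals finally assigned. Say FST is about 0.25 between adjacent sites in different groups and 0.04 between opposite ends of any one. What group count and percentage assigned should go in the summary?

The hierarchy ends with one undivided group and three subgroups of the other, giving four. The question is whether those divisions represent real discontinuities.

Velvet worms disperse poorly, and STRUCTURE can cut a smooth gradient into apparent clusters when sampling is patchy. Under that explanation, however, neighbouring sites across a boundary should differ no more than similarly spaced sites within a group. Here adjacent sites in different groups have an FST of about 0.25, roughly six times the 0.04 across a whole group. Distance alone is far too weak to account for such steps.

Sample handling could also create differences. The preservation and extraction methods are not specified, but residual ethanol, body pigment or slime protein could inhibit PCR and cause allele dropout, while changes of dye label or size standard could shift allele calls. To manufacture these groups, such errors would have to affect several loci consistently and follow the geographical boundaries. Inhibition would more likely appear as failed reactions or heterozygote deficits, the latter showing in the Hardy-Weinberg checks, and nothing described suggests a batch effect of that size.

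The summary should report four genetic groups, with 570 of 636 animals assigned, or 89.6%. Suitable wording would be: "Hierarchical STRUCTURE analysis identified two primary clusters, one of which divided into three, giving four groups to which 89.6% of individuals (570/636) were assigned with membership above 0.8." The remaining 66 animals (10.4%) should be described as unassigned, since intermediate membership at eight loci can reflect either admixture or limited information. The two FST values are worth including as evidence that the boundaries are sharp.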